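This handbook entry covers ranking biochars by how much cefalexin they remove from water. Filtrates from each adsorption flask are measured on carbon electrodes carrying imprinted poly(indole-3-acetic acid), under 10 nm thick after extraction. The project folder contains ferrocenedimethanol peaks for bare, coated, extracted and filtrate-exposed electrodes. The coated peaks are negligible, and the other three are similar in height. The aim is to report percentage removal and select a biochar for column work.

Unchanged peaks here do not establish complete removal. The extracted film hardly restricts ferrocenedimethanol, so remaining drug could bind unseen.

1. Remeasure on fresh films with 10 mM ferricyanide in pH 7.4 phosphate buffer, because this thin anionic polymer continues to hinder it after extraction.
2. Confirm that the extracted peak, I₀, lies well above the coated peak and clearly below the bare one. Blocking before extraction cannot show whether a sensor will respond.
3. Incubate for about 30 minutes in stirred, probe-free sample, then read I. Use identical water rinses before and after, so that losses are consistent.
4. Calibrate S = (I₀ − I)/I₀ against log concentration over 10–1000 nM. Include non-imprinted films, because much of the response can be nonspecific and this probe choice has not been widely validated.
5. Measure untreated feed, drug-free biochar filtrate and spiked filtrate. These show whether the sensor detects the drug and whether leachates interfere.
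6. Calculate removal as 100 × (1 − filtrate concentration/feed concentration), correcting for dilution. Report values below the calibration range as limits, since they cannot support a ranking.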